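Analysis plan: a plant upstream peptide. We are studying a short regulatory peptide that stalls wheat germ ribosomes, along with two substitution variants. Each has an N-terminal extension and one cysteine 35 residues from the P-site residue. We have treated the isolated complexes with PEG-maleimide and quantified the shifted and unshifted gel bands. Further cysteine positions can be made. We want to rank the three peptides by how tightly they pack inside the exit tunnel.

A ranking that calls the least labelled peptide the most compact could come out backwards. Position 35 may already be outside the ribosome, where labelling levels off at a value particular to each construct. An extended chain can level off near a quarter while a compact one approaches a half. We will therefore rank the peptides by where protection begins.

1. We will place single cysteines at 20, 25, 30, 35, 40 and 45 residues in each peptide, extending any series that lacks a protected floor or an exposed plateau.

2. All complexes will receive 1 mM of 5 kDa PEG-maleimide for two hours on ice. After quenching and precipitating peptidyl-tRNA, we will calculate f = shifted/(shifted + unshifted) from background-corrected bands.

3. We will divide each f by that peptide's own plateau and report the interval where the ratio crosses one half. This is the primary outcome. A crossing farther from the P site means more protected residues and greater compaction.

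4. We will scan compact and extended references alongside. The extended reference will end just before the arrest motif is complete, held on mRNA without a stop codon. We will check that the complete motif keeps its boundary when held this way.

5. We will confirm that protected cysteines become labelled after RNase releases the chain, accepting that only about half may shift.

6. We will measure stalling separately, since extended chains can still arrest.

As a guide, extended chains protect about 21–25 residues, intermediate chains 26–30 and compact chains 31–35. These ranges rest on one bacterial peptide, so our wheat germ references will set the scale. We will not assign a helix, because diffuse compaction can give the same boundary. Until the scans are complete, position 35 will be reported only as accessibility.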